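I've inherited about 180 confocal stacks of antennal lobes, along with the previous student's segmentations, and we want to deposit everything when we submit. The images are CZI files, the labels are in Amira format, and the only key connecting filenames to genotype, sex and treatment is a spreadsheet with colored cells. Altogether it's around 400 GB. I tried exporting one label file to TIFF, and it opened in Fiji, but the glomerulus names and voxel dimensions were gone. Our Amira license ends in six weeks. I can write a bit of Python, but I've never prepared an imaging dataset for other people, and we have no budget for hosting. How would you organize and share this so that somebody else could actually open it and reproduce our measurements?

I'd deposit in the BioImage Archive, which is free and accepts this size. Do the Amira work first.

1. While licensed, export every file's label IDs, glomerulus names, voxel dimensions and volumes. IDs can differ between files.
2. Turn the spreadsheet colors into explicit CSV columns, with one row per stack.
3. Keep the originals and add OME-TIFF copies, using Bio-Formats for images and Python's tifffile for labels. Restore voxel sizes, checking against the CZIs, and supply names in a lookup CSV. Amira's text headers retain the names and bounding box.
4. Check overlays for flips, and script the volume calculations to match Amira's before the license expires.
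5. Include the script, a README and a CC BY license, then have a colleague reproduce one measurement unaided.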